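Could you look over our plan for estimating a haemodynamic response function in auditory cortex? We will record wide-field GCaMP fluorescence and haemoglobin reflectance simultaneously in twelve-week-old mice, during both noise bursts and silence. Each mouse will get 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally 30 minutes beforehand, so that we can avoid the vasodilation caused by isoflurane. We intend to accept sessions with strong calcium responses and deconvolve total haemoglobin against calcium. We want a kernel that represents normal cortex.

What stands out is that you will accept chlorprothixene sessions on the strength of their calcium. At that dose, sound-evoked dilation is severely diminished while wide-field calcium changes very little, so your criterion would admit sessions with hardly any vascular response. The silent periods won't rescue the fit, because ongoing blood volume follows calcium very poorly under this drug. Tracking is better under isoflurane and best awake, although running muddies that comparison.

How much dilation you would lose is hard to predict from the example recordings available, and experience varies from lab to lab. I would proceed as follows.

1. Habituate a few mice to head fixation. Image the same arterioles awake, under chlorprothixene and under 1% isoflurane, on separate days with the same sounds.
2. Measure resting diameter and evoked fractional dilation directly. If you would give chlorprothixene ahead of isoflurane, test that too, since nobody can yet tell you what the pairing does. If it blunts dilation, try the gas alone first.
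3. Retain the sedative only if it preserves dilation in those vessels. If it alone fails and the mice cannot be awake, use about 1% isoflurane, remembering that more than about 1.5% tends to dampen vascular responses. If both fail, record awake or pilot a different regimen.
4. In the main recordings, track locomotion and correct the fluorescence for haemoglobin absorption.
5. Fit HbT(t) = (h ∗ Ca)(t) + error by regularised least squares, where h is the kernel and ∗ denotes convolution. Test its predictions on held-out data, treating running periods separately.

The animal's state matters more than any detail of the fitting. Isoflurane makes dilation larger, later and more widespread, and alters neuronal responses, so its kernel would apply only to that anaesthetic. For a kernel describing normal cortex, collect the main dataset awake.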